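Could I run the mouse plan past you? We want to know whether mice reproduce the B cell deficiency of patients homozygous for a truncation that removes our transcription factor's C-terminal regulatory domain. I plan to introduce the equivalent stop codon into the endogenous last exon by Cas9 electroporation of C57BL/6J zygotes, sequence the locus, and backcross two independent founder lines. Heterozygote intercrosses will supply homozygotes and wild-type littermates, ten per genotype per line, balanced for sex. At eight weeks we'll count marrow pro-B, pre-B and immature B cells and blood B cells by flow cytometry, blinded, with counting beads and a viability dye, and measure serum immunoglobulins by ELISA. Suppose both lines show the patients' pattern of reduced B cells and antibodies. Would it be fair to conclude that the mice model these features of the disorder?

With an engineered stop codon, the first question is whether you get a truncated protein or simply lose the transcript. A stop in the last exon normally escapes nonsense-mediated decay, so your allele should encode the shortened factor under its own regulatory elements. The protein could still be unstable, but that may equally be true in patients. It would matter for a claim about how the missing domain works, whereas you are asking whether the equivalent mutation reproduces their B cell and antibody deficiency.

Cas9 could also introduce unrelated mutations, and founders are often mosaic. Sequencing the locus and backcrossing establish a defined, transmitted allele while removing most unlinked changes. A shared guide could cut the same off-target site in both founders, but that lesion would have to track with your genotype in both lines and produce the patients' particular pattern. That is remote, and wild-type littermates also control for background and maternal environment.

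On the measurements, a fall in one population can distort the percentages of others, but counting beads give you absolute numbers. A transcription factor mutation might alter a gating marker and make cells appear to be missing. However, reduced serum immunoglobulin is independent of the gates, so agreement between the two readouts makes a pure staining artefact unlikely. By eight weeks, maternal IgG should have largely cleared, and although the animals' own levels are still maturing, littermates give the appropriate comparison.

The defect could also arise partly outside B cells, for example in marrow stroma. Patients carry the mutation in every tissue too, so this bears on mechanism without weakening the model.

I would go ahead as planned. If both lines show the patients' pattern, it is fair to conclude that the mice model the reduced B cells and antibodies of this disorder. I am quite confident in that reading, because the risk of an artefact reproducing both features in two independent lines is low.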